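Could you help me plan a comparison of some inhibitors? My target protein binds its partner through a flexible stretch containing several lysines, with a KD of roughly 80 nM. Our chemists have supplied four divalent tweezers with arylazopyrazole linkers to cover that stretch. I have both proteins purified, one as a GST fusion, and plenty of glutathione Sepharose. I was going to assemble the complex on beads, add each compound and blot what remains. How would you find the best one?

I would change both the assay and the order of addition. Such compounds can cling to your resin, hiding inhibition and flattering any that remain dissolved. They may also fail to break up a complex this tight.

Have the flexible stretch made as a Cy5 peptide, and follow its fluorescence anisotropy at 50 nM while titrating the partner. That gives your reference KD. Repeat after preincubating peptide with 20 µM of each tweezer, treating the two isomers separately and standardising the wait. Include equal peptide and tweezer concentrations in the titrant to prevent dilution.

Fit a quadratic binding model and calculate apparent KD divided by reference KD. Your best candidate gives the biggest repeatable increase, but curves without a plateau may leave a tie. Use intensity readings, free dye and an aggregation check to catch artefacts.

Experience with these compounds is limited, so test your own beads with prey and compound but no bait. Reserve confirmatory pull-downs for compounds that neither stain the beads yellow nor increase prey retention.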